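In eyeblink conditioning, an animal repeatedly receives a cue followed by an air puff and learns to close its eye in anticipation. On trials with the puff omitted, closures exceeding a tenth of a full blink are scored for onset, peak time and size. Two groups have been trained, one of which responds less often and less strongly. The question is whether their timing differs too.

Detections mix learned blinks, with mean latency T, and small random movements, with mean R. If a fraction f is random, the observed mean is (1 − f)T + fR = T + f(R − T). Poor learners have larger f, so raw means can differ despite identical T.

Because random movements are small, comparing equally sized responses reduces this imbalance. Plot amplitude against latency, confirm that group amplitudes overlap, and fit onset and peak separately using uncentered trial amplitude:

`latency ~ group + amplitude + factor(session) + (1|animal) + (1|animal:session)`

Show unadjusted estimates too, since real effects can alter both size and timing.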